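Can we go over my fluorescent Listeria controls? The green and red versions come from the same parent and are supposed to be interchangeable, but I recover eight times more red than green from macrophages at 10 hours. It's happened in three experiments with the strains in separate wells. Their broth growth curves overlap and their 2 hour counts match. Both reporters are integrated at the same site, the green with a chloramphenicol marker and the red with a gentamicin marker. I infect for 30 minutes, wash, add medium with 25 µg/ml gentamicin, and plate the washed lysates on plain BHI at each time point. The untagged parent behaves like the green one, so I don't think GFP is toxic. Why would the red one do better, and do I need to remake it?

The gentamicin marker is the likeliest cause. At 25 µg/ml for ten hours, enough gentamicin can enter macrophages to suppress sensitive intracellular Listeria, while your red strain is protected. That fits the matching early counts and the parent behaving like green. Red may also be growing in the medium and reinfecting cells, which washing won't correct.

I'd test all three strains in one experiment:

- Compare your usual protocol with a one hour gentamicin pulse followed by three washes and antibiotic-free medium, since even a low maintenance dose may act inside cells. If green and parent rise towards red with few bacteria in their medium, the drug was suppressing them inside cells.
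- Plate the medium and final wash at 2, 6 and 10 hours, pelleting and rinsing the bacteria to remove drug. Plenty of red colonies with few green ones points to extracellular survival. Both effects may contribute.
- Measure gentamicin MICs alongside to confirm how resistant red is.

Yes, I'd remake red for these assays, using the same chloramphenicol backbone and integration site as green. Lowering the dose or shortening the exposure won't make them interchangeable, because gentamicin still can't reliably clear extracellular red. You can distinguish the matched pair by colony fluorescence in mixed infections. Keep the pulse and washout for them, changing the medium periodically or finishing earlier if bacteria regrow outside. If a gap persists with matched markers, test independent clones for a secondary mutation.

Meanwhile, use green or the parent, and don't interpret the existing difference as better intracellular fitness.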